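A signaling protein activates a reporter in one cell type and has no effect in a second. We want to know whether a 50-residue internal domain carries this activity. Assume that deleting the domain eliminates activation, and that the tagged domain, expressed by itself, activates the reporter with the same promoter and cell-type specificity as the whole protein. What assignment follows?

Begin with what produces a signal. The construct must contain a segment able to do the work, and that segment must be able to operate in the construct as built.

A missing signal therefore has two readings. Either the working segment was removed, or it remains but no longer operates. This is why a large deletion, taken alone, can point to the wrong place: the activity may reside in an intact neighbor.

A positive signal is more restrictive. Whatever does the work must be present in the construct that gives it. Provided that specificity matches the parent protein, we have reason to treat it as the original activity.

Now apply this to the isolated domain. It contains none of the neighboring segments, so none of them can be supplying its signal. It also reproduces the promoter and cell-type preferences. Sufficiency thus follows without any inference from an inactive mutant, and scanning the flanks is unnecessary to establish it.

Credit the domain with activating the reporter.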